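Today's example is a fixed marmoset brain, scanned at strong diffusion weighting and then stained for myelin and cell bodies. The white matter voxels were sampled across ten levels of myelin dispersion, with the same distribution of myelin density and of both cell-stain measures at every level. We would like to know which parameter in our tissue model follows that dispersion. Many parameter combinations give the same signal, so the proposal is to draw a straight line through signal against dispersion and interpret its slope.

Before trusting a slope, ask what travels with the predictor. Across white matter, high dispersion often travels with low myelin density. When it does, density slips a small spherical mean shift into the slope, and you can end up certain that extra-axonal space is displacing axons. You would then need all the stain metrics in one regression.

Now look at how these voxels were chosen. Every dispersion level has the same mix of densities and cell measures, so none of them is correlated with our predictor. The simple line is the right tool, and we will use it.

First, describe each shell with two numbers that ignore rotation, the l=0 mean and the l=2 anisotropy. Regress these on centred structure tensor dispersion from the myelin stain. Your intercept is the baseline signal, and your slopes are β.

Second, turn the slopes into a change, Δy = βδ. Here δ runs from the 0.1th to the 99.9th percentile of dispersion. Bootstrap the voxels, and you have the covariance, C.

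Third, ask the model what each possible change would look like. Take about 20,000 draws from priors that suit fixed tissue. Push each parameter a little, remembering that raising one fraction means lowering another. Learn the mean, μ, and covariance, Σ, of the resulting derivative as functions of baseline.

Fourth, let the candidates compete under Δy ~ N(aμ, a²Σ + C). You know neither the size nor the sign of a, so integrate over both, and normalise to obtain probabilities.

Finally, draw the winner's pattern over the measured one and work out the chi-squared distance. If dispersion is the whole story, anisotropy falls while the means stay put. If no pattern fits, say so, however high the probability. We have only offered one change at a time, and our stains say nothing about unmyelinated axons.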